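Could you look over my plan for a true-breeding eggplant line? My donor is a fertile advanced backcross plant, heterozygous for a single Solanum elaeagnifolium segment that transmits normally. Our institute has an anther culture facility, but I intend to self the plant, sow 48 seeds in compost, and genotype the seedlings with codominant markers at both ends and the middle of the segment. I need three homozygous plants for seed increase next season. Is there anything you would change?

Your plan is sound. The trouble with some eggplant × S. elaeagnifolium backcrosses arises when they are fixed through anther culture. Their staged anthers give only callus on standard 2,4-D and kinetin medium, although they give embryos on a low-sucrose zeatin riboside medium, so it pays to compare the two before giving up on a line. Your plants will come from selfed seed. There is no induction step, and therefore no medium to compare.

Bag the flowers before they open, self them by hand, and extract seed from ripe fruit. Genotype the seedlings alongside the donor and, if available, both original parents. With normal transmission, about a quarter should be homozygous for the segment. That is around twelve of 48, or somewhat fewer after allowing for germination losses and recombination within the segment, and comfortably above the three you need.

Keep plants that carry only the wild allele at all three markers. Go ahead with the 48 seeds, and self the three most vigorous homozygotes for your seed increase.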